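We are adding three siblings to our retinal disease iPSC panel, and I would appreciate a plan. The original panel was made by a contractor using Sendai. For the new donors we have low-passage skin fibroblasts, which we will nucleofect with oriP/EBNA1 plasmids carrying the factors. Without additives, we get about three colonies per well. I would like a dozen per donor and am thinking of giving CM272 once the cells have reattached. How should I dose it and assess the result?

Go ahead with CM272. I would advise against it if these cells were receiving Sendai, since the drug can then prevent any colonies from forming, probably by provoking an interferon response against the replicating RNA. Your new donors are getting episomal DNA plasmids, which work well with it, and the contractor's method has no bearing on them.

Begin with spare fibroblasts from each sibling and test doses around 200 nM for 48 hours. Pick one that lowers H3K9me2, normalized to total H3, while the cells continue dividing normally. Be cautious about going higher, because a dose in the low 300s can cost about half their growth.

Next, nucleofect, let the cells reattach, and apply that dose for 48 hours. Four treated and four vehicle wells per donor would be a comfortable layout. Your baseline predicts about a dozen colonies from the vehicle wells alone, and treatment may roughly triple the yield per well.

Score at about day 30, dividing colonies by cells seeded and comparing within each donor. Pick clones at your usual time.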